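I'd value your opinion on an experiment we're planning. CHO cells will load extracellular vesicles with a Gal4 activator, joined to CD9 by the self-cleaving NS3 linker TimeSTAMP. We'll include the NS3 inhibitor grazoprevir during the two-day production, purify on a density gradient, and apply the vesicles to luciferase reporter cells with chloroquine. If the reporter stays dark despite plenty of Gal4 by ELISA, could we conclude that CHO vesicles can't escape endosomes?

Between loading and readout, your design contains an event that nobody observes: an enzyme switched off in one place has to switch back on in another. Recovery isn't assured when the environment changes, and when an unobserved step fails, the blame tends to land on the step being studied.

Here NS3 must free Gal4 from CD9 after purification. Anchored Gal4 would satisfy the ELISA without reaching the nucleus, so you might reject vesicles that escape perfectly well.

There's a concrete reason to suspect this. In HEK293-derived cells, CD63-TimeSTAMP-Cre vesicles made with asunaprevir stay almost all fusion, despite washing and days of incubation. The explanation is unknown, so I can't say whether your inhibitor, anchor and cells will do likewise.

Make your main batch without inhibitor. With Cre, that yields free cargo, apparently because the linker cuts slowly enough for some fusion to be packaged first. Blot equal particle numbers from treated and untreated cultures, with an unanchored Gal4 control, and pick whichever has more free Gal4. Check an aliquot after 24 hours at 37 °C, but otherwise assume that what is cleaved at isolation is all you'll get. If free Gal4 is scarce in both, try a DnaB mini-intein with C1A and S155D before interpreting a dark reporter.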